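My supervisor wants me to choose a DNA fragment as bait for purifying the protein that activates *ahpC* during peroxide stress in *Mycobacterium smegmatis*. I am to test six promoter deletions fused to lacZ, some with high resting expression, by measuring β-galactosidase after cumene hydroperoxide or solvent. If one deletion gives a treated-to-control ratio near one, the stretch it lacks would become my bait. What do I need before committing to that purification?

The whole choice rests on a flat reading meaning a lost response. Yet in this species, cumene hydroperoxide raises *ahpC*-lacZ activity less than it raises the mRNA. With a derepressed, highly active promoter, activity actually dips slightly as mRNA creeps up. I can't assume my high-baseline deletions behave identically, but if they do, I could pick bait from a construct that still responds.

So I need lacZ quantitative RT-PCR for each deletion and the full promoter, from at least three independent cultures. I'll include a reference transcript that peroxide leaves steady, and reactions without reverse transcriptase to catch DNA. Subtracting the reference threshold cycle from lacZ's gives ΔCt. With essentially perfect amplification, induction is 2^(ΔCt control − ΔCt treated).

To rely on activity instead, I'd have to show that it survives this exposure in an extract and closely follows mRNA in the same flasks. For one screen, going straight to RNA is simpler. I'll keep the enzyme for comparing resting strengths and choose my bait from the deletion that loses mRNA induction.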